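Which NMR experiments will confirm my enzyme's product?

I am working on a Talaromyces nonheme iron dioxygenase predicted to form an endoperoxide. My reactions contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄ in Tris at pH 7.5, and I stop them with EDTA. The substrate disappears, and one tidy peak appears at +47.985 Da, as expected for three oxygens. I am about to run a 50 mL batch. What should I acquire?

Before booking the spectrometer, repeat the small reaction without FeSO₄, next to one made your current way. You are adding ten times as much iron as enzyme, and loose Fe(II) can turn an endoperoxide into a rearranged compound with exactly the same formula. Your tidy peak could be either. EDTA at the end cannot reverse what has already happened.

Use protein that has never seen a chelator, because its bound metal has to do the work. Stop both tubes without acid and overlay the +47.985 traces. If the products are the same, your recipe is fine. If omitting iron reveals a different peak, make the big batch that way, even at lower conversion. If you get no turnover, add iron back gradually to roughly one per enzyme.

This has not been widely tested, but you can check it by treating some of the new product with Fe(II) and ascorbate and watching for your old peak.

Then acquire proton, carbon, COSY, HSQC and HMBC spectra. They show an O–O bond only indirectly, so also try Pd/C hydrogenolysis and look for a 2.016 Da increase, bearing in mind that some peroxides give messy mixtures.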